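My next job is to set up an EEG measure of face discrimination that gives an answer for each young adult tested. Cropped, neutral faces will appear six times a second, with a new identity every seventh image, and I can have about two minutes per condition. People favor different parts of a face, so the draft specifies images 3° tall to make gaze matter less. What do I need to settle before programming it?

Size comes first, because the draft would make ordinary observers look impaired. At 3° the identity response is weak enough that most people reach significance at some fixation positions and miss at others, which defeats the purpose of shrinking. I couldn't catch this by checking the base response, as that almost always remains significant.

Perhaps fine detail is hard to take in at a glance, or perhaps discrimination is intact and the scalp signal is just smaller. I needn't resolve that, since bigger faces help either way.

Detection roughly plateaus at 6.7°, so I want something between that and 12°. With a single condition, fixating just below the nasion catches most people's responses, although it hasn't been shown to beat other spots.

For each person, I'll pool occipitotemporal channels and add the first nine harmonics of 6/7 Hz, leaving out the seventh because it is the base rate. Detection means z > 1.64 relative to neighboring bins. Failures get repeated, and persistent ones get two recordings at each alternative position.

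I'm changing the specification to 8°, with fixation just below the nasion.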